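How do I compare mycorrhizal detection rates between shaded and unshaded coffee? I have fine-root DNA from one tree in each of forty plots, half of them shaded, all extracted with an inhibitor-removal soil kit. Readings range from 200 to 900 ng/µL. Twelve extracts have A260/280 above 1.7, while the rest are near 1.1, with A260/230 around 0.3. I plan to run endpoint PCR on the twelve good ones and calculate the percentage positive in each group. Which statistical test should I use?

A percentage based on those twelve would leave out most of your plots, probably needlessly, and could be biased if root chemistry differs with shade. Coffee phenolics absorb ultraviolet light, but that does not mean they inhibit polymerase at working dilution. Kit extracts with ratios like yours can amplify well, so establish your denominator by PCR.

1. Keep all forty extracts. Begin with a handful from each group, including some with the lowest ratios. The evidence for using such extracts is limited, and this checks it on your own material.
2. Dilute each by its reading divided by 20. A reading of 600 ng/µL calls for a 30-fold dilution. Absorbance probably exaggerates the DNA, but the short, multicopy target requires very little.
3. Add 2 µL to a 25 µL Taq reaction containing 1 µM each of AMV4.5NF and AMDGR. Run 35 cycles of 45 seconds at 95 °C, 45 seconds at 58 °C and 60 seconds at 72 °C. Include positive and no-template controls.
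4. Score a distinct band near 300 bp as positive if the no-template lane is blank. Faint, much smaller products are probably primer dimers. If the trial works, process the remaining extracts.
5. Repeat failures with both more and less template, and spike a separate reaction with amplifiable DNA. A failed spike indicates inhibition, so dilute further or re-extract. If the spike amplifies but the unspiked reactions stay empty, record the target as not detected.
6. Sequence representative bands to confirm their identity.
7. For each group, divide the positive plots by the plots with interpretable results. Report unresolved samples separately, give binomial confidence intervals, and compare the groups with Fisher's exact test.

Describe the outcome as a detection rate. Weak colonisation may be missed, and a band does not show that an extract is suitable for quantitative PCR or community sequencing.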